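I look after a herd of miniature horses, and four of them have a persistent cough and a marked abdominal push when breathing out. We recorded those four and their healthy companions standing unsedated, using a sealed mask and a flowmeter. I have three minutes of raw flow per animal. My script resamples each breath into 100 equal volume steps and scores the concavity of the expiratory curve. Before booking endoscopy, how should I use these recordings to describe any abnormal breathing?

Return to the raw time series before scoring anything. In awake dogs, severe bronchial collapse can produce a rapid early exhalation followed by a long trickle, with no extra concavity. If your horses do this, your script will squeeze most of their expiratory time into the last few volume steps, and their scores could look healthy.

1. Take five to ten consistent breaths per horse. Let each expiration run until sustained inspiration begins, since stopping at the first noisy zero crossing could remove the trickle. Verify the instrument's zero, because a small offset adds up over a long exhalation.

2. Graph flow against time and mark one quarter of peak expiratory flow. Time the interval from the post-peak drop below that level until expiration ends. Divide it by total expiratory time, Te. This low-flow fraction directly measures what your resampling would conceal.

3. Graph the volume remaining to be exhaled, V(t), against time. Look for a steep fall that levels off. Compute the area percentage over expiration as 100 × ∫V(t)dt / (tidal volume × Te). The earlier the emptying, the further it falls below the constant-flow value of 50%.

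4. Divide the expiratory peak flow by the inspiratory peak flow as supporting evidence. An early push should increase it, although classic obstruction would suggest a decrease.

5. Compare each horse's medians with those of its healthy companions. Review traces with intermediate or contradictory values, and make sure any tail recurs and is neither a leak nor a rest between breaths.

Retain concavity as a secondary measure, because inflammatory airway disease can produce it. The canine evidence is limited, and healthy horses breathe differently from dogs, so do not borrow canine cutoffs. Have the endoscopist grade the airways without seeing your numbers, and examine the coughing horses even if their recordings look normal.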